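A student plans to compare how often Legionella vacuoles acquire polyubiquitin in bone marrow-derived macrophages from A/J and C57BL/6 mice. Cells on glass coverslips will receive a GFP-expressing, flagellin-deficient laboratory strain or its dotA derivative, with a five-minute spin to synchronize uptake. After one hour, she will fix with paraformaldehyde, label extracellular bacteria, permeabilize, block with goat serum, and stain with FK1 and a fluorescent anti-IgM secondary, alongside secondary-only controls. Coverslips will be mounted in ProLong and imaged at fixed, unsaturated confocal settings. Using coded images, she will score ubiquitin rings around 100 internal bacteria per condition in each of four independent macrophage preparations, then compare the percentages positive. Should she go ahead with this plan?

The most obvious concern is the genetic difference between these mice. C57BL/6 macrophages detect Legionella flagellin through NAIP5 and NLRC4 and can rapidly undergo pyroptosis, whereas A/J macrophages respond weakly. Selective loss of infected C57BL/6 cells could therefore distort the percentage of decorated vacuoles. However, the bacteria lack flagellin, which removes that trigger, and fixation at one hour leaves little time for other death pathways or replication to skew the comparison.

Timing could also matter if ubiquitin arrived late. Recruitment begins soon after Dot/Icm effectors enter the host cell, so one hour after synchronized uptake is a reasonable sampling point. The dotA derivative cannot deliver those effectors and supplies the appropriate biological baseline in each mouse strain.

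The staining raises the question of whether a mouse antibody will give misleading background on mouse macrophages. FK1 is an IgM that recognizes polyubiquitinated conjugates, so the secondary is correctly matched and should largely ignore any residual mouse IgG. Goat serum and the secondary-only controls address nonspecific secondary binding, while dotA vacuoles would help expose rings caused by the primary sticking to bacteria or phagosomes. Although IgM is large, the ubiquitin lies on the cytosolic face of the vacuole and should be accessible after permeabilization.

Finally, unequal uptake could masquerade as unequal recruitment if surface-bound bacteria were counted. Labelling extracellular bacteria before permeabilization and scoring only internal ones deals with this. GFP generally survives paraformaldehyde and ProLong, and slight flattening as the mountant cures is unlikely to alter a ring score differently between strains.

None of these risks seems likely to mislead the comparison, and she should go ahead as planned. There is good reason to be confident that the design will measure how often vacuoles carry polyubiquitin at one hour in the two backgrounds.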